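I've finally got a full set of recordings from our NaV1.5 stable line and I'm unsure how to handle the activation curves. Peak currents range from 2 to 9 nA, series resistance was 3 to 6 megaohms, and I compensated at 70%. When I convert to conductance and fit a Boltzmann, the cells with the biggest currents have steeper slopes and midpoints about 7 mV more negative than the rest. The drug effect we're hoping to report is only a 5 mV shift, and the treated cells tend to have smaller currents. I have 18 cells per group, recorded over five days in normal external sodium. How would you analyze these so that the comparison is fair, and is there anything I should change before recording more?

Series resistance could explain your whole shift. Your residual 0.9 to 1.8 megaohms gives errors of roughly 2 to 16 mV, making the smaller treated currents appear to activate more positively.

1. Calculate each cell's error as peak current times residual resistance, and apply one cutoff to both groups, ideally 3 mV and at most 5. Exclude cells with abrupt activation or notched currents.
2. Correct the remaining voltages and driving forces, then refit each cell. This cannot rescue escaped clamp.
3. Compare midpoints with voltage error and recording day as covariates, and check amplitude-matched cells.

Few cells may survive, so plan to record more. Lower external sodium to about 20 to 30 mM with NMDG, aiming for 1 to 2 nA, and compensate 80 to 90%. If the drug acts quickly, use paired recordings with time-matched vehicle controls, since gating drifts negative.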